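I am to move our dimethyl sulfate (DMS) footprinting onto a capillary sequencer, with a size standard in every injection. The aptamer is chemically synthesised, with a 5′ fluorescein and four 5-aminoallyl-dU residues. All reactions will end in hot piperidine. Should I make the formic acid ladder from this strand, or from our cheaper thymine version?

Drift between injections is the obvious worry, but the size standard covers that. What concerns me is an odd structure passing through reactions trusted to do one thing, since these can manufacture convincing signals. In PCR assays of plant bZIP60 splicing, unspliced template gives a spliced-size peak, probably through miscopying at a double hairpin.

My odd structure is aminoallyl-dU. A thymine ladder would leave any peaks from it unexplained, and I might call them exposed guanines.

So I'll use the modified strand. In enzymatically made DNA, this residue is cleaved in both reactions, for unknown reasons, and synthetic DNA probably follows suit. I'll provisionally assign ladder peaks to A, G and aminoallyl-dU, and DMS peaks to G and aminoallyl-dU, scoring only guanines. To confirm, I'll put the thymine version through both reactions once. It should lack those four peaks.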